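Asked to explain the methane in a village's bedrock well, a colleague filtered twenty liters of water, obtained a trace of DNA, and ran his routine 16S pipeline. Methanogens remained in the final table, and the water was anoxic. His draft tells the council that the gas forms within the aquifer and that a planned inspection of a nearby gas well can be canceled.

Most people would do as he did, removing listed contaminants and trusting survivors that suit the water. However, those lists chiefly cover bacteria, and methanogens also appear in extraction blanks, so his advice is premature. He should resample with field, extraction, and no-template controls, sequence everything with the same archaea-detecting primers, and compare exact variants before filtering. Recurrence in water with absence from controls would indicate probable residents, though other gas sources would remain possible. Meanwhile, the origin of these reads is unresolved, and the inspection should stay scheduled.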